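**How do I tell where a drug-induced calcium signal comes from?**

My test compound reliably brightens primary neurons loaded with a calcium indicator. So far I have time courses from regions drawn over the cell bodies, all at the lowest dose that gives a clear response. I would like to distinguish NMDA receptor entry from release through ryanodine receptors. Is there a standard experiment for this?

Most people would keep those regions, try MK-801, and then try store blockade. If only the latter works, they declare pure release. However, that pattern can coexist with substantial NMDA receptor entry, probably because the entry occurs in neurites while stores dominate the soma.

Use the inhibitors singly and together, but widen the experiment:

- Measure baseline-normalized changes in neurites, somata and all cell-covered pixels separately, checking that each responds to NMDA.
- Include higher doses. Your lowest effective dose may show no somatic MK-801 effect even though a higher one does.
- Back up any negative with ⁴⁵Ca. Incubate tracer and compound for ten minutes, wash with ice-cold calcium-free buffer plus 2 mM EGTA, and count the lysate.

Express inhibition as 1 − (compound with blocker − blocker alone)/(compound − vehicle). When MK-801 inhibits evoked uptake, the receptors contribute regardless of your cell-body traces.

How widely this mismatch occurs across compounds and neuron types is uncertain, so comparing imaging with uptake is your check. If you cared only about somatic calcium, your present regions would do.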